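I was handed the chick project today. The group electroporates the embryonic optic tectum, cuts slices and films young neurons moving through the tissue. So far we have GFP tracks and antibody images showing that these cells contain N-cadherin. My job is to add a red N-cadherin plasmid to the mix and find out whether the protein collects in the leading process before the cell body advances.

My construct will sit on top of native cadherin, and surplus full-length protein could stall the neurons. I am tempted to remove adhesion and keep the tail for targeting, but that resembles a dominant negative, probably tying up catenins. I will therefore drop EC2–EC4 and also substitute mCherry for everything after the charged residues following the transmembrane segment. Sideways pairing with native cadherin should provide the localization. I am extrapolating from limited zebrafish evidence, so I need to see bright cells migrating normally, plus colocalization and co-immunoprecipitation with full-length protein.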